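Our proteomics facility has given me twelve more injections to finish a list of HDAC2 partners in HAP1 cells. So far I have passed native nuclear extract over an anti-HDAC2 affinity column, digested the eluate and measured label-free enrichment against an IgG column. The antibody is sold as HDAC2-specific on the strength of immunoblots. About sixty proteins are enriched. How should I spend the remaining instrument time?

Run wild-type and HDAC2-knockout extracts over both columns in triplicate. An antibody that is selective on immunoblots may still capture native HDAC1, whose partners would also be enriched over IgG. Track HDAC1 through its unique peptides, and blot both inputs for it and your key candidates. Finding it in wild-type eluate alone is ambiguous, because the two deacetylases share complexes. If HDAC1 and a candidate stay enriched without HDAC2, report that candidate's paralog as unresolved. If both drop out while remaining in the input, the candidate's recovery depends on HDAC2.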